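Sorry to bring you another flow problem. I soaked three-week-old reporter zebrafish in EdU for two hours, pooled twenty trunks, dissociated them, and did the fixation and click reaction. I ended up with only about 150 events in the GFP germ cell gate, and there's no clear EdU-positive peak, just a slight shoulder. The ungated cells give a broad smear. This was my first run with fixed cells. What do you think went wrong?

My best bet is that the click reaction quenched much of your GFP, on top of ordinary cell losses. With 150 events, even real labeling can look like a shoulder.

1. Copper damages GFP fluorescence. Use a GFP-compatible kit such as Click-iT Plus with a far-red dye, or stain with anti-GFP after the click.
2. Germ cells are scarce at this age and easily lost in washes. Pool 40 to 50 fish, trim to the gonad region, use low-binding tubes with 1% BSA, and spin at about 500 g for five minutes in a swinging bucket.
3. Debris, clumps and leftover dye probably explain the smear. Filter at 40 µm, fix for 15 minutes in 4% formaldehyde, wash thoroughly after the click, and gate on DAPI-positive singlets.
4. Labeling may be weak. Try 400 to 500 µM EdU for four hours, and make the ascorbate additive fresh.

To separate these, run equal portions of one preparation live, fixed only, and fixed and clicked, alongside clicked cells from fish given no EdU. The step where GFP events vanish is your culprit, and a low live count implicates dissociation or starting numbers. Plot EdU against DNA content, where S phase should form an arch.

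If you still get only a few hundred germ cells, switch to whole-mount gonads with anti-GFP and EdU, which also gives you per-fish values. Should only the soma label there, check with phospho-histone H3 before calling the germ cells quiescent. EdU immersion can miss dividing germ cells at about 8 to 13 days, though this isn't consistent and may not apply at three weeks.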